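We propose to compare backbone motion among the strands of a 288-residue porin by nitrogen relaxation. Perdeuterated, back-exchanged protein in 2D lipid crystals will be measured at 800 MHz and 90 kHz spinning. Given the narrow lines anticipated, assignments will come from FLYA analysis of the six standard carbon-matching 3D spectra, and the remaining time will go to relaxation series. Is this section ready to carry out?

My concern is the reliance on indirect connections in so large a set. Two observations are taken to belong together because they point to the same third one. Once several items occupy that meeting point, the inference fails, and precise measurements can still support many different orderings.

In this proposal the meeting point is the amide peak, and the observations are carbon shifts, themselves often alike. Such ambiguity is the likely reason that these six spectra may let automation assign only a quarter of a protein this long, narrow lines notwithstanding. You would measure many decay rates without knowing their residues, and entire strands could be missing from the comparison.

Please revise the budget to keep all six and add a complete linking pair before the relaxation work. Start with (H)CANH and short trials. If they show adequate sensitivity, use the 4D CO/CA pair, which records both carbons in one peak, and consider nonuniform sampling. The 3D nitrogen-linking pair, which avoids carbon matching, is a reasonable alternative. Experience is limited, but either can roughly double coverage, whereas still more spectra add little. When runs on subsets of the peak lists show a plateau, move to manual verification and extension, starting with the strands least represented.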